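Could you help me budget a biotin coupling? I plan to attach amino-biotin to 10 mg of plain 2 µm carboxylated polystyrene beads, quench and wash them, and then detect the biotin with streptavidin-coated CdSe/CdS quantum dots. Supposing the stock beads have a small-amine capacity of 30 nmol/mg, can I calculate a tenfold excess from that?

Yes, you can. A stock value becomes misleading when oleate-capped dots are loaded into carboxylated polystyrene before conjugation, which reduces how much amine the beads accept. Your dots arrive only as a label, after the biotin is attached, so the beads you couple are the very ones your figure describes.

Ten milligrams at 30 nmol/mg provides 300 nmol of sites, making a tenfold excess 3 µmol. Activate with EDC/sulfo-NHS in MES at pH 5, add that much amino-biotin in phosphate at pH 8, and then quench, wash and stain as planned.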